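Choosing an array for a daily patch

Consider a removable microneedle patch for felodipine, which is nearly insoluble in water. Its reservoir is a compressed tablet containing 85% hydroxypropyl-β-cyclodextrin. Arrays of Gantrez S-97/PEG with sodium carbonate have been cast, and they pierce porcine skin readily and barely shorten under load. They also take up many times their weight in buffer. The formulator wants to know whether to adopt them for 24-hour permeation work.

A hydrogel must be qualified together with its reservoir. Tablets rich in this cyclodextrin can cause Gantrez/PEG needles to shed tips within a day. Dry tests and swelling in buffer miss the problem because neither exposes the gel to the dissolving tablet.

The better starting material is an aqueous blend of 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight. Cast it, dry it and crosslink it at 130 °C for three hours. It swells less, but that need not reduce delivery.

Because this preference rests on limited, qualitative evidence, confirm it by leaving each candidate in skin for 24 hours beneath the felodipine tablet. Include controls in which glucose replaces the cyclodextrin, since glucose resembles its subunits but forms no inclusion complexes. Inspect the array and unwiped skin under magnification, and report each replicate as 100 × needles missing tips / needles originally present.

Damage confined to cyclodextrin tablets calls for another hydrogel, whereas damage in the controls suggests curing, swelling or handling faults. Require intact removal before ranking permeation.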